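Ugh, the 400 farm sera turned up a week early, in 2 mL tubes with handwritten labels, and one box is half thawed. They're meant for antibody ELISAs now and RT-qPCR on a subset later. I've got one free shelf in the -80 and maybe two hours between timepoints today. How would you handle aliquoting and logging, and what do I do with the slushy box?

I'd aliquot only the slushy box today and put the frozen boxes straight into the -80. Two hours won't cover 400 tubes, and the rest can be split when you thaw them for ELISA, saving a freeze-thaw cycle. The slushy sera should be fine for antibodies, and probably for RT-qPCR if ice remains, though weak positives could lose some signal.

1. Put the slushy box at 4 °C to finish thawing. Number and photograph the other boxes, check for leaks, and freeze them in their existing order. Allow 20 minutes.
2. Spend 20 minutes labelling tubes and starting a spreadsheet with a unique ID, the label exactly as written, farm, collection date, box position, haemolysis and thaw count. Use cryolabels or a solvent-resistant marker.
3. Photograph each thawed tube beside its new ID before wiping it, since ethanol removes many inks. Flag unreadable labels and query them with the sender.
4. Allow an hour to mix, briefly spin and aliquot those sera on ice in a biosafety cabinet, with a fresh filter tip for each. Put two 200 µL portions in RNase-free screw-cap tubes for RNA, take 100 µL for ELISA, and keep the remainder in the original tube.
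5. Freeze the RNA aliquots and originals upright, logged as partly thawed on arrival. The ELISA portions can stay at 4 °C for up to five days, or at -20 °C for longer.

If time runs short, freeze one RNA aliquot per sample and refrigerate the originals until tomorrow. Flag any tubes that arrived warm, and favour others for the PCR subset, provided that doesn't exclude a whole farm.

Process the remaining sera in batches matching your ELISA plates, always taking the RNA aliquots first. Originals plus two aliquots will fill about fifteen 81-place boxes, so check that they fit your shelf. Arrange the ELISA portions in 96-well format with the control positions empty, and you can load every assay by multichannel.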